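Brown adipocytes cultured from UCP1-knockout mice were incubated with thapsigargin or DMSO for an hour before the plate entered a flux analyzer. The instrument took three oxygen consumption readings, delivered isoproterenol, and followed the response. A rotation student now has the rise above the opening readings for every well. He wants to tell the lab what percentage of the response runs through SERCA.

A quick percentage could report inhibition where stimulated respiration has not fallen at all. Thapsigargin may have elevated the opening readings, leaving a shorter climb to the same peak.

**1. Why can this plate not settle the matter?**

The treated wells were never measured without the drug. Any rise during incubation is buried in their apparent baseline, where it is hard to distinguish from differences between wells. Subtracting wells given only thapsigargin would build in the same error.

**2. How should he repeat the experiment?**

He should first record untreated respiration (B). Next he injects 5 μM thapsigargin or vehicle and reads every six minutes for about an hour (D). Finally, he adds 100 nM isoproterenol and follows the peak (P). From group means, his percentage is 100 × [1 − (P − B)drug / (P − B)vehicle].

**3. What can he say if P − D drops but P − B holds?**

He can say that the drug shifted resting respiration and that SERCA dependence has not been shown. Claiming dependence requires a smaller P − B in cells that remain healthy.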